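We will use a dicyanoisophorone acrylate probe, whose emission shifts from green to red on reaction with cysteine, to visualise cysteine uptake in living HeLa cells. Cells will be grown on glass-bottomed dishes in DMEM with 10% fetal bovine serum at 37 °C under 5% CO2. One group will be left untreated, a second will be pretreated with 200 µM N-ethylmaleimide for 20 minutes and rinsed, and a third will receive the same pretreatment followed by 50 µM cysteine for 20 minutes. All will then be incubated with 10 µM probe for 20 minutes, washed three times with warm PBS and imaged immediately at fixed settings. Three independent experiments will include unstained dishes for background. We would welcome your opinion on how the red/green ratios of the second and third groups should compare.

Your comparison depends on how much free cysteine is available when the probe arrives. N-ethylmaleimide alkylates cellular thiols, leaving little to unmask the red dye. Rinsing removes most unreacted reagent, so cysteine added afterwards can enter and replenish the pool. Some transport may be impaired by the pretreatment, but even partial uptake should be visible against a depleted baseline.

The probe is itself an electrophile, so you could worry that you are imaging damaged cells. However, 10 µM for 20 minutes followed by immediate imaging is a mild exposure, much gentler than the N-ethylmaleimide. Both groups receive the same probe dose and pretreatment, and the ratio largely cancels differences in dye loading. Toxicity would have to change the emission colour substantially in just one group to mislead you, which is unlikely.

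Cysteine left in the dish could also convert probe outside the cells, and the released dye could then enter them. That would exaggerate the difference in the expected direction. Replacing the solution removes most of this cysteine, so make sure you do that, with a brief rinse, before adding the probe.

You should see a clearly higher red/green ratio in the third group than in the second. The second should be mainly green, with the lowest ratio of the three, while the third should shift back towards red as cysteine is restored. It need not match the untreated cells exactly, since that depends on how far 50 µM cysteine refills the pool in 20 minutes.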